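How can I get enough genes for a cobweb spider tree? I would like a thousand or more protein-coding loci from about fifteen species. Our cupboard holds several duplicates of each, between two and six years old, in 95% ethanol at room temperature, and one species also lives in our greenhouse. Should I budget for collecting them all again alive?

Try RNA from the cupboard first. Cobweb spiders stored like yours give a few thousand shared single-copy genes from good extracts, enough for a well-supported tree, although individual extractions may fail. Set vouchers aside, because you will be grinding whole animals. Extract a few preserved spares of the greenhouse species in TRIzol, along with a fresh one. Screen by capillary electrophoresis, then sequence amplified cDNA from those that pass. Compare complete conserved (BUSCO) genes and ortholog counts at matched depth. If the stored spiders come close, process your other duplicates before paying for fieldwork.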